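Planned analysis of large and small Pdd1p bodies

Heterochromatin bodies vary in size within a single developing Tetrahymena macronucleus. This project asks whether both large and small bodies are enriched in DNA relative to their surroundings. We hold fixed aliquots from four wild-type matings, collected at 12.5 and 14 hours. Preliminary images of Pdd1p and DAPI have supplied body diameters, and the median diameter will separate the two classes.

Enrichment will be judged by anti-DNA antibody staining. The bodies react strongly with such antibodies despite appearing dark with DAPI, so our preliminary images could make DNA-rich structures seem empty. A second dye would be no safeguard while the cause remains unidentified.

1. Aliquots will receive DAPI, anti-Pdd1p and a different-host antibody that binds double-stranded DNA irrespective of sequence.
2. We will optimize antibody concentration and permeabilization until contrast plateaus. Unstained centers in large bodies will prompt a penetration check.
3. Pdd1p alone will set body boundaries in individual confocal slices, within hole-filled nuclear masks.
4. Each size class will receive an antibody score and a DAPI score from matching pixels, calculated as (mean body signal − background) / (mean nucleoplasm signal − background). We anticipate scores above and below 1, respectively.
5. We will require signal loss with DNase and with anti-DNA omission, and persistence with RNase.
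6. Separate aliquots will be probed for an eliminated repeat by in situ hybridization before Pdd1p staining.

Support for this approach is qualitative, so scores will not be converted into concentrations.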